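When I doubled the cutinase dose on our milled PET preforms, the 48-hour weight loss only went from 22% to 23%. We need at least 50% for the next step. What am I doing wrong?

Probably nothing on the enzyme side: doubling the dose with no gain means something else is limiting. My first suspect is pH, particularly if you're running more than about 10 g/L PET in buffer alone. Measure it in a finished reaction today, then work through these causes.

- Acid may have overwhelmed the buffer. Each gram of PET releases up to about 10 mmol of acid, so 22% conversion at 50 g/L exhausts 100 mM phosphate regardless of dose. Hold pH 8 with NaOH, or drop to 5 g/L PET.
- The remaining PET may be too crystalline or rigid. Preforms are mostly amorphous, but hot milling or oven drying can change that, as can prolonged incubation at 70 °C or above. Run DSC on the powder, residue and unground preform. Above roughly 15 to 20% crystallinity, expect trouble. Even at unchanged crystallinity, milling can turn mobile amorphous PET into a more resistant rigid form, so check whether the powder's heat capacity step at the glass transition is smaller than the preform's on first heating. In either case, melt dry material, quench it in ice water, pre-freeze it in liquid nitrogen and mill it cold.
- The particles may be too coarse. Once their surface is saturated, extra enzyme adds nothing, and loss continues slowly and steadily. Sieve to below 300 µm and regrind the rest with dry ice or liquid nitrogen.
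- The temperature may be wrong. PET digests slowly below about 55 °C, so aim for 60 to 65 °C if your cutinase survives there. Enzyme death alone fits less well, since doubling the dose would usually help.

The quickest way to separate these is to wash the residue and split it between fresh buffer alone and fresh buffer with enzyme, running fresh powder alongside. A strong restart implicates pH, product inhibition or spent enzyme. If only the fresh powder digests well, the remaining solid is the problem, so remelt, quench and regrind it.

For the next attempt, I'd use fine, cold-milled powder at 5 g/L in 100 mM phosphate, pH 8, with 2 mg enzyme per gram, sampling daily for four days. Rinse residues with pH 8 buffer and then water before drying, because precipitated terephthalic acid can hide real weight loss.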